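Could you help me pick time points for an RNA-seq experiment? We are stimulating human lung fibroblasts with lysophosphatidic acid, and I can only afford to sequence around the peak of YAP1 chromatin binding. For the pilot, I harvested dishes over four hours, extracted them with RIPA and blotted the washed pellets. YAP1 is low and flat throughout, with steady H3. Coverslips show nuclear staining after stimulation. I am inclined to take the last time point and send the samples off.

Repeat the pilot before paying for sequencing. RIPA may have extracted bound YAP1 and flattened your curve, even with histones fully retained.

1. At each time point, rinse intact cells and apply the cleavable crosslinker DSP, freshly diluted to 1 mM in PBS, for 30 minutes at room temperature. This is the essential change, as it traps complexes before extraction. The incubation also limits how finely you can time the peak.
2. Quench with about 30 mM Tris pH 8.0 for 15 minutes, then rinse.
3. Extract with 6 M guanidine lysis buffer without reductant, spin, and rinse the pellet five times in PBS.
4. Sonicate in LDS buffer with DTT, heat at 70°C for 10 minutes and blot equal cell equivalents. Look for retained H3 and depleted actin.
5. Include uncrosslinked dishes and matched immunofluorescence. Support for this approach is largely qualitative, and labs see different degrees of loss for unknown reasons.
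6. Test whether micrococcal nuclease releases YAP1 from an unreduced pellet at the apparent peak, since insoluble protein need not be on chromatin. Expect only about half to come out.

Then schedule sequencing around any reproducible rise. Ordinary fractionation, checked by imaging, would suffice for timing nuclear entry alone.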